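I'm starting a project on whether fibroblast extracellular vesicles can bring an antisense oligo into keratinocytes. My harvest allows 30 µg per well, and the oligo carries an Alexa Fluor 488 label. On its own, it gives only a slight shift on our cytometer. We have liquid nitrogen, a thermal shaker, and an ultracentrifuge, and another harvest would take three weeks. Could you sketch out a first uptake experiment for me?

Once the vesicles are loaded, put the whole mixture straight on the cells. A single cleanup ultracentrifugation can cost a prep this small almost all its oligo signal, leaving you with a false negative. Your free oligo gives little background, so you can measure that and subtract it.

Mix each 30 µg portion with 1 nmol of oligo in 20 µL of Opti-MEM. Run three rounds of liquid nitrogen freezing, 10 minutes at −80 °C, thawing at 25 °C, and 10 minutes of shaking at 700 rpm. Add each portion to roughly 100,000 keratinocytes in 250 µL total, using vesicle-depleted serum if your medium needs serum.

Your key control is the full 1 nmol in the same buffer without vesicles, also at a final 4 µM. Run untreated and lipofected wells too.

At four hours, wash and analyze the cells. Report vesicle-well fluorescence minus free-oligo fluorescence, along with the percentage positive. If the gap is narrow, vary the vesicle dose. Even a clear gap will not show that the oligo reached the cytosol.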